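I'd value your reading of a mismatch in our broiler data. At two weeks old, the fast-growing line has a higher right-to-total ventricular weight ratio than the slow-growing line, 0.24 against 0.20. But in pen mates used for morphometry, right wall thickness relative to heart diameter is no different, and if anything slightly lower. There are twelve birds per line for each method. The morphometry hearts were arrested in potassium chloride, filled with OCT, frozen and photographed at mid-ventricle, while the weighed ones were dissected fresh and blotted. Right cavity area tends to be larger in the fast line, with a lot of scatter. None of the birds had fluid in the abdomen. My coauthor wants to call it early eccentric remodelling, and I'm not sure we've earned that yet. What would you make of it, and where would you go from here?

I'd call it a higher relative right ventricular mass, compatible with early eccentric remodelling. A larger chamber can carry more muscle without a thicker wall, so your results needn't conflict, but dilation is the part you haven't shown. A ratio of 0.24 is just below the usual 0.25 to 0.30 thresholds for pulmonary hypertension, and absent ascites means little at two weeks.

I'd consider three explanations:

- Variable filling is my first suspect for the scatter, since extra OCT widens the cavity and thins the wall. Trace right free wall area in your existing photographs, as it is less sensitive to distension.
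- The growth may really be eccentric. Greater wall area alongside a larger cavity, allowing for body size, would support your coauthor.
- A relatively small left ventricle could be raising the ratio. Compare right ventricular and left-plus-septum weights separately, with body weight as a covariate.

Start with the weights, which takes minutes, then remeasure the photographs blind, checking section level, excluding torn walls and allowing for pen effects.

If it remains ambiguous, sample at two, four and five weeks. Fill each arrested ventricle with half the predicted stroke volume, since a full one can split the right wall during freezing. The fill in mL is 0.5 × 0.175 × M^1.05, where M is heart mass in grams. Try it on spares first, as larger hearts may need a different fraction. Echocardiography followed by weighing would be better still, giving geometry and mass in the same birds. Add haematocrit as a cheap indicator of hypoxaemia. If both mass and cavity size are greater, you've earned the term.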